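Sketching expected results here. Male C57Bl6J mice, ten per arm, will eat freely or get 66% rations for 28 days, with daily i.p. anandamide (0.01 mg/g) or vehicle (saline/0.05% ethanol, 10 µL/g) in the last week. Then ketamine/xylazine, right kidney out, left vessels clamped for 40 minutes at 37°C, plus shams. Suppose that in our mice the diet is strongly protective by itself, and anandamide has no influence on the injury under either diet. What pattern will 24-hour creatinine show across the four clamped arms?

I first wonder whether a week of injections could itself alter the injury or blunt the diet's protection. The vehicle delivers roughly 4 mg/kg of ethanol daily, hundreds of times below an intoxicating dose, and about 0.25 mL of saline is readily excreted. Handling causes brief stress, but all four arms receive it. To change the pattern, it would have to erase a strong dietary effect or protect freely fed mice against severe ischaemia, and neither seems likely.

Could 40 minutes at 37°C on a solitary kidney be too harsh? I would expect some freely fed mice to deteriorate over the following days, but most should reach 24 hours, and strong dietary protection means the arms won't all hit a ceiling. Restricted mice also have less muscle and make less creatinine, but that effect should be modest beside the rise from lost filtration, and shams will show any baseline offset.

So I expect two high arms and two much lower ones, split by diet. Freely fed mice will have similarly high creatinine with vehicle or anandamide, roughly 1.5 to 2.5 mg/dL. Both restricted arms will sit well below that and close to each other, probably still somewhat above shams, with no drug effect or diet-by-drug interaction.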